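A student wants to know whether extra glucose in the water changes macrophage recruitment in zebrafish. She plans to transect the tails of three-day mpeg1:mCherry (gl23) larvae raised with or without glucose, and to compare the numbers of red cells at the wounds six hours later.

**Will her red counts equal macrophage numbers?** No, they will be too high, because this reporter also marks some neutrophils.

**What should she add, and what will it reveal?** She should cross in the green neutrophil reporter mpx:GFP (i114) and examine both channels in single slices. Ordinarily, about a seventh of labeled wound cells carry both colors at that hour.

**How should she score the groups?** Cells evenly filled with both colors join the green-only cells as neutrophils. She should compare macrophages using the remaining red cells, including those with only green inclusions.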